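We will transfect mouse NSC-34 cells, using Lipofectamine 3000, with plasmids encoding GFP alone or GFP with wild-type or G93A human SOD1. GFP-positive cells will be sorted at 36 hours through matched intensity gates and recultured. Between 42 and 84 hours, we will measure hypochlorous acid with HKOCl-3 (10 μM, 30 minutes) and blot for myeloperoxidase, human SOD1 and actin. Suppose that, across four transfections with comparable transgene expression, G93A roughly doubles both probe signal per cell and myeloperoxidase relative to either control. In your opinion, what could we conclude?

My first thought is about what the detector sees. Oxidised HKOCl-3 is a fluorescein-type dye, excited near 490 nm and emitting near 525 nm, so ordinary green filters will collect GFP along with it. Every sorted cell will therefore contribute background. Could that create the difference? G93A cells would need at least twice the GFP fluorescence of both controls. Expression can drift after sorting, but matched gates and comparable transgene expression make such a large, repeated divergence unlikely. Equal GFP backgrounds would instead compress the ratio: if GFP supplied half the control signal, a measured doubling would mean a tripling of probe fluorescence. Unstained cells from each group at each time point would provide the correction.

I also wonder about oxidative stress from lipofection and sorting, especially at 42 hours. All groups share that handling, though, and wild-type SOD1 controls for overexpression. Handling might sensitise the cells, but the difference would still depend on the mutation.

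I would conclude that G93A SOD1 raises myeloperoxidase protein about twofold in these cells and most likely increases hypochlorous acid too, with the blot providing support that is independent of the green channel. I would not report a twofold rise in hypochlorous acid itself, and would subtract the unstained GFP signal before quoting any fold change for the probe. Myeloperoxidase is the plausible source, but establishing that requires showing that its knockdown or inhibition removes the extra signal.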